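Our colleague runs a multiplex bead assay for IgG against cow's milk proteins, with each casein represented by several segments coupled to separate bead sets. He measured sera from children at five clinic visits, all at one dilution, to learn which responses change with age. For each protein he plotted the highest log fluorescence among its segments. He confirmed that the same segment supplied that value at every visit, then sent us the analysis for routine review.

Most people would start as he did, with the top segment and a check that its identity never switches. Yet a segment already at a biological plateau, or at the assay's ceiling, passes that check perfectly while concealing every change beneath it. Beads are as open to this as printed spots.

We recommend testing whether the segments move together. Within each child, calculate Pearson correlations across visits for every pair of a protein's normalised log signals, then average over pairs and children. Flag strongly bound proteins that correlate no better than proteins near background. Plot their segments against age, and inspect the raw fluorescence for saturation.

Where a high, level segment sits above changing ones, sum all the log signals and divide by the number of segments, using the same set at every visit. Include the bright one, which may be the strongest real response. If the average still looks flat, also show that segment and the rest separately. Evidence for this problem comes from limited array work, so let these plots decide.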